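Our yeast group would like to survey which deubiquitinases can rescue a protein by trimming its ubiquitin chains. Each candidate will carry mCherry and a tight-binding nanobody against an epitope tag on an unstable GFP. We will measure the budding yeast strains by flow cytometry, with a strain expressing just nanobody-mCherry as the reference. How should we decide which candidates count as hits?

GFP builds up whenever degradation slows, and a bound enzyme can slow it without cutting anything. In human cells, inactive USP7 on a tight GFP nanobody nearly matches active enzyme and outperforms the nanobody alone. Treat that as a possibility in yeast.

Pair every candidate with its catalytically dead fusion, comparing equally red cells. Where the dead version stays near baseline, keep your binder. Where it approaches the active version, try several single interface mutations and retest, although none is guaranteed to work. Call hits only where active clearly beats dead.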